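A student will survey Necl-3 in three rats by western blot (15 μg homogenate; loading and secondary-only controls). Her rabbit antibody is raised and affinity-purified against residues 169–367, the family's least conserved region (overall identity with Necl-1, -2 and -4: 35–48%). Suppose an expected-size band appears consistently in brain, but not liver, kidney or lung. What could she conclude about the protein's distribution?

By the time a Necl molecule meets the antibody, it has been torn from its membrane, unfolded in SDS and immobilised on a blot. It therefore presents mostly short stretches of sequence, and a relative sharing such a stretch could bind part of a polyclonal antibody. The secondary-only control would not reveal this, and size discriminates poorly among these related glycoproteins.

To overturn the reading, however, relatives would have to supply essentially the whole brain band. With only 35–48% overall identity, and an antibody both raised and purified against the least conserved region, shared epitopes should be few compared with those on Necl-3 itself. The tissue pattern also helps, because Necl-2 is widely expressed, including in lung and liver, and appreciable recognition of it should give bands there. That argument does not exclude the neural Necl-1 or brain-rich Necl-4, but a dominant signal from either is unlikely given the antigen chosen. Blotting cells expressing each family member would provide formal confirmation.

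The molecule also has to survive the wait between dissection and denaturation, when homogenisation exposes it to proteases that are plentiful in liver and kidney. With ordinary cold, prompt handling, complete loss from three organs in every rat is improbable, particularly if the loading controls are intact. A more realistic limit is dilution, since a molecule confined to sparse nerve fibres or a rare cell type could fall below detection in 15 μg of whole organ.

She can reasonably conclude that Necl-3 is expressed in rat brain and is undetectable in liver, kidney and lung under these conditions, making it brain-enriched among the tissues surveyed. The blot does not establish complete absence from those organs, expression in untested tissues, or which brain cells make it.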